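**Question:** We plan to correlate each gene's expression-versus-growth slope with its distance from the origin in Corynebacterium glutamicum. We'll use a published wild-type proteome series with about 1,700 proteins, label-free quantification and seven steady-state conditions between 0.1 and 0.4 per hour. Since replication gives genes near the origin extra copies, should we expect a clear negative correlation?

**Best answer:** All those slopes come from one realisation of an experiment. Chance effects and choices shared by a whole run can look like structure, however many items the run contains. When long DNA repeats are sized by PCR, for example, peaks shift between reactions despite thousands of input genomes, possibly because few templates amplify. Reinjecting the same product never exposes this.

Your series is one reaction, and its many proteins offer the same false comfort as those genomes. In E. coli, a gene's slope frequently has opposite signs in different studies, perhaps from noise, perhaps from regulation, and a lone bacterial dataset can miss or reverse the positional trend. I'd suspect the same in your organism. You might get a negative, flat or positive result, and none would settle the dosage question.

To find out, gather every wild-type, steady-state dataset covering at least a twofold growth range. Regress ln(copy fraction) on growth rate in each, and compare their signs and trends. Average each gene's slopes, weighting by one over the squared standard error. Then plot the correlation against the number of conditions, using about 100 random subsets per size. If noise is still diluting a real trend, that curve should still be strengthening when you run out of conditions.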